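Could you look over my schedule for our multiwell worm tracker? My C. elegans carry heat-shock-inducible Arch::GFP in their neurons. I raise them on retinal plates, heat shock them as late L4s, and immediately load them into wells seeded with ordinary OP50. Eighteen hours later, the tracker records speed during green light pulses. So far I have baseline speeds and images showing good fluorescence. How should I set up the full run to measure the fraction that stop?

Seed the wells with bacteria containing 500 µM retinal and keep them dark. Unbound retinal seems to run short within about 6 hours of withdrawal, while induced Arch needs about 12 hours to become fully effective. Your schedule would therefore give glowing worms with essentially no paralysis. If the wells must be plain, feed retinal for 24 hours after heat shock before loading them, since Arch holds its bound retinal for at least another day. Worms already in wells need about 3 hours of retinal feeding. These timings rest on limited evidence, so include continuously fed and never-fed wells.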